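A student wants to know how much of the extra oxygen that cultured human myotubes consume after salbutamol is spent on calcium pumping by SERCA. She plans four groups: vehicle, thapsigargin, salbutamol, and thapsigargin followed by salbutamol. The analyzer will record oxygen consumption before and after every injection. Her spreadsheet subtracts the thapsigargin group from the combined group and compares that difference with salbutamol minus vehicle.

**1. What does her subtraction assume?**

It assumes that the two compounds' effects add together. But an inhibitor may lift resting respiration while the agonist still takes cells to the same final rate. Subtracting the inhibitor-only wells then counts the entire lift as lost response. Adding the inhibitor last would not repair this.

**2. What should she calculate instead?**

She needs the rates before thapsigargin or vehicle (B), after it (D), and at the salbutamol peak (P). She should compare D − B, P − D and P − B between the two stimulated groups, then use their means:

Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

**3. Which outcome would support a role for SERCA?**

The treated cells must show a smaller P − B, with toxicity excluded. A smaller P − D alone is explained by the higher starting point. Evidence for that shift is limited and comes from mouse brown adipocytes, so she must measure D − B in her myotubes. She should also check respiratory headroom with FCCP and confirm her conclusion by knockdown.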